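Fluorescent sulfatide is fed to cultured cells to measure how quickly they break this lipid down. Most of the labelled products, however, pass into the medium. An analyst who pours that away and extracts only the cells underestimates turnover.

Flow cytometry has a related difficulty. After blood immune cells are labelled overnight with a perfluorocarbon emulsion, the measured share of monocytes can plunge. They may remain stuck to the flask, although they may instead hide their identifying marker.

In the first case, and possibly the second, collection favours part of a sample, which is then mistaken for the whole.

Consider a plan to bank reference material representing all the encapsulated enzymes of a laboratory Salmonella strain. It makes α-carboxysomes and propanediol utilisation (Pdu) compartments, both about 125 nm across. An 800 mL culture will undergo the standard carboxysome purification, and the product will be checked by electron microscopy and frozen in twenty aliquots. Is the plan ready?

Here too, one harvest must represent everything. The purified band corresponds to the collected cells, and Pdu cargo to the products poured away. This procedure yields Rubisco without detectable activity of the Pdu enzyme diol dehydratase, so the bank would lack half its intended subjects. Unlike the lipid loss, this one is unexplained, and simply saving a supernatant may not repair it.

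Similar size does not make these compartments co-purify. Divide the culture before lysis. Take 400 mL through the unchanged carboxysome procedure, with sonication and a 10–50% sucrose gradient. Take the rest through the unchanged Pdu procedure, with B-PER II and lysozyme lysis, clarification, and pelleting at 20,000 × g for 20 minutes. Assay both enzymes in both products, and bank them separately.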